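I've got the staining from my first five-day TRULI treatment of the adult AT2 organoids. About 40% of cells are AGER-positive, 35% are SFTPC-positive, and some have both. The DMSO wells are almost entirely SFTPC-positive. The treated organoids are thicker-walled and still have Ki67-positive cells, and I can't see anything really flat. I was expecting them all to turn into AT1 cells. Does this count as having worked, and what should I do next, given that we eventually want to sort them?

Yes, it worked. Getting 40% AGER-positive cells in five days, against almost uniformly SFTPC-positive controls, is a good first result and enough to sort. The double positives are probably partway through conversion. LATS inhibition activates YAP, which also drives proliferation, so Ki67 and thicker walls are unsurprising, and cells often don't flatten in soft matrix. I'd call them AT1-like for now.

Here is what I'd do next:

1. If TRULI went into full expansion medium, keep it that way and expect a mixed, largely transitional culture. Withdrawing CHIR99021 and growth factors clears SFTPC, but can leave adult organoids compact, vacuolated and hard to dissociate alive. If you already withdraw them, try complete medium alongside, since the gain in live yield isn't certain for every formulation.
2. Run one small time course, keeping your current dose (10 µM is usual) and feeding every two days. Harvest at days 5, 7 and 10 with matched DMSO wells. Include an arm with TRULI removed for the last three days, to see whether proliferation falls and AGER holds.
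3. Confirm identity with a second marker, such as CAV1 or CLIC5, because AGER responds readily to YAP. Costain AGER with Ki67 to see which cells are dividing. If high KRT8 and CLDN4 persist without further AT1 markers, the cells may be stalling in a transitional state.
4. Try live flow staining now. SFTPC is intracellular, so use HTII-280 for AT2 cells, an antibody against extracellular AGER and a viability dye. Treated organoids can need up to 30 minutes in TrypLE at 37°C, so pipette and inspect every four minutes until most cells are single. Compare with Accutase, since digestion can reduce surface staining, and set gates with DMSO cells and fluorescence-minus-one controls.
5. Sort AGER-positive, HTII-280-negative cells through a 100 µm nozzle at low pressure, collecting double positives separately. Check both fractions by qPCR the first time.

Choose the harvest day by live AGER-positive cells recovered per well, since longer treatment may raise the percentage while making dissociation harder. If you need flat cells, plate some treated cells on laminin-coated or collagen-coated glass, or on collagen I at an air-liquid interface, where they can spread.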